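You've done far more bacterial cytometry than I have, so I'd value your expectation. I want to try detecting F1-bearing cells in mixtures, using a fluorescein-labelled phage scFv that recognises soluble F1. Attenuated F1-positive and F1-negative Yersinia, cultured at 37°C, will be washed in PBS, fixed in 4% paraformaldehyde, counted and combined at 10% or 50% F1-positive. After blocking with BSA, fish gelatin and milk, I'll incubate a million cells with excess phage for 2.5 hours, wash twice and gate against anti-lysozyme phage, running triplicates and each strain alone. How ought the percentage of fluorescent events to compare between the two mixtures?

My first expectation is about 10% and 50% fluorescent events, because with phage in excess each F1-bearing cell should stain about equally well in either mixture.

Could fixation spoil that? Paraformaldehyde modifies lysines, so it would have to destroy nearly all the relevant epitopes or make the negative strain bind phage. But F1 is an abundant, repetitive surface polymer at 37°C, and each phage carries many dyes, so even losing some sites should leave cells well above the gate. General stickiness should be held down by your blocking and would show with the anti-lysozyme phage. Both mixtures also come from the same fixed stocks, and you're running each strain alone. Live cells might differ in brightness, but that doesn't enter this comparison.

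So I'd expect roughly five times as many fluorescent events in the 50% mixture. Both may fall a little below nominal if some cells carry little capsule. If your pure positive strain scores 90%, for example, look for about 9% and 45%, plus the small background your gate admits.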